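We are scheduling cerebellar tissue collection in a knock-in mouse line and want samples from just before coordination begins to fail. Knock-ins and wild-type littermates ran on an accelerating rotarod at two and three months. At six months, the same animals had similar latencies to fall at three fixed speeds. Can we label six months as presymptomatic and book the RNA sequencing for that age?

That label depends on what the six-month latencies measure. As a simple model, write latency as untrained ability plus the gain from practice. Subtracting knock-ins from controls gives:

observed gap = untrained deficit − (knock-in gain − control gain).

Identical schedules do not make the bracket zero. Impaired mice that can still learn may gain more, and skill from accelerating sessions can carry over to fixed speeds. A clear deficit could therefore vanish at all three speeds, and your "presymptomatic" tissue would come from affected animals.

Before booking, remove the practice term by testing six-month-old littermates that have never been on a rod. If none exist, give the experienced mice a rapidly reversing rod, and repeat the fixed speeds that week to check for decline with age. A deficit in either check argues for looking earlier, using fresh mice at each age. Normal performance supports your label.

Evidence for this masking is limited, and its duration is uncertain. For now, describe six months as "no detectable deficit in previously trained mice", and leave the age of onset open.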